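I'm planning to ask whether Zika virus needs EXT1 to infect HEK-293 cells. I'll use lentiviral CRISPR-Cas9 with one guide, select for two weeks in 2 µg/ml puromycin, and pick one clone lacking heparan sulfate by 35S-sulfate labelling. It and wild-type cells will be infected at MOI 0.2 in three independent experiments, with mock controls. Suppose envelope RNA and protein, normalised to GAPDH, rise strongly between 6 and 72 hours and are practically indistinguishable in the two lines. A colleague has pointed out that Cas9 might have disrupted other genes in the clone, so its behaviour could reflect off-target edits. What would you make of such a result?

Cas9 cuts where its guide pairs, sometimes tolerating mismatches, and a single clone carries whatever edits its founder acquired. EXT1 is needed to polymerise heparan sulfate, so your sulfate labelling confirms that the intended function is gone.

Could the off-target edits I raised mislead us here? They would matter most if infection had dropped, because we wouldn't know which lost gene was responsible. But your clone supports infection normally. To hide a real requirement, a stray edit would have to open another route for the virus and happen to restore the wild-type time course almost exactly. That is very unlikely, so I'd drop the objection. The strong rise from 6 to 72 hours shows real replication rather than leftover inoculum, and starting at MOI 0.2 leaves room for an entry or spread defect to show.

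I'd conclude that Zika does not need EXT1 or heparan sulfate to infect and replicate in HEK-293 cells under these conditions. Any contribution to attachment is too small or redundant to alter viral RNA and protein accumulation appreciably.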